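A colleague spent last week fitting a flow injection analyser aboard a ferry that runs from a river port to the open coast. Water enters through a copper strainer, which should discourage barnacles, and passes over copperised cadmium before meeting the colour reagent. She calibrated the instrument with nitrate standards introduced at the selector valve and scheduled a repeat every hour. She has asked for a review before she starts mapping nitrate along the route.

Most people would first pump a standard through the strainer, or spike one with copper sulphate. Both checks can pass while field readings run 20–90% low. Cadmium systems tolerate Cu(II), but estuarine thiols and chloride apparently hold leached copper as Cu(I), which destroys the Griess diazonium intermediate before colour develops. That mechanism is inferred, so she should test the hardware directly.

She should collect fresh water along the route and measure each sample in replicate through the strainer and through an all-plastic intake, with realistic standing times. Percentage bias is 100 × (strainer/plastic − 1), and a deficit beyond replicate scatter rules the strainer out. Nitrate in artificial seawater with 8 mg/L glutathione provides a further challenge.

Her hourly standards bypass the strainer, and the column offers no reassurance because its copper coating should stay metallic. Nor will one correction factor work, since the loss tends to grow seaward. My recommendation is to fit a plastic strainer and polymer filter, service them regularly, and verify the readings against bottles filled away from the intake.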